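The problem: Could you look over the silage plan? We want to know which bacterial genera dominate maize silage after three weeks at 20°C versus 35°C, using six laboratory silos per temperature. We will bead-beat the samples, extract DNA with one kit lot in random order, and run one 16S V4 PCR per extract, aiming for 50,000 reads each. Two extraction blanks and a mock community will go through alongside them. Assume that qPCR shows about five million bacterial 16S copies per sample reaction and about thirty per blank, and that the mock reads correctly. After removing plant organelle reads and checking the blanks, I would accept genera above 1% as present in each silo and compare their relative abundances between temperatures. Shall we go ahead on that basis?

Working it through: The question is whether anything between silo and read table could create a false dominant genus or a false temperature difference.

Bacteria arrive on the chopped maize, and fermenters then normally multiply by orders of magnitude. DNA from the original surface flora should therefore be heavily diluted by three weeks. Some DNA from early fermenters may outlast the cells, but that is an ordinary feature of a DNA census, and the plan makes no claim about which cells are still active.

At extraction, tough Gram-positive walls could cause lactic acid bacteria to be undercounted. Bead-beating addresses this, and the correct mock result argues against serious processing bias. Reagent DNA also enters here, but thirty copies against five million is about 0.0006%, more than a thousand times below the threshold. Even if every contaminating copy belonged to one genus, it could not plausibly reach 1%. The nearly empty blanks also argue against widespread transfer between tubes, while one kit lot and random order keep processing separate from temperature.

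In the PCR, a genus at 1% starts with about 50,000 templates, so chance amplification differences are negligible and replicate reactions would add little. Chloroplast and mitochondrial sequences amplify too and take up reads. They are unlikely to dominate fermented material, and even if they took 80%, the remaining 10,000 reads would give a 1% genus about a hundred, with counting error near a tenth of that. This could move a borderline genus across the cutoff but would not change which ones dominate.

At classification, V4 separates some close relatives poorly, although it is generally adequate for a genus-level survey. The resulting numbers are shares of 16S copies, which suits the stated comparison of relative abundance. Six separate silos per temperature provide true replication and a reasonable chance of detecting large shifts.

None of these possibilities poses a substantial threat to the stated aim, and confidence in the design is high. The work should go ahead as planned.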